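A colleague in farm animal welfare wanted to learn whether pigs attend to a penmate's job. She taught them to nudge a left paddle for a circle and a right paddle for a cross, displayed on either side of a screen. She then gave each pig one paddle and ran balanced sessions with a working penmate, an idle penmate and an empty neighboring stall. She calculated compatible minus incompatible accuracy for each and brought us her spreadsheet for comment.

Most people would go straight to testing whether that difference is largest with a working penmate. Yet the test can be significant simply because the baseline is broken. A pig taught always to choose a paddle may nudge its only paddle at every symbol. It is then right half the time wherever the symbol appears, leaving a difference of zero.

Our main request was for raw rates. For every pig in all three conditions, she should report accuracy, the share of go trials with a nudge (H), and the share of no-go trials with a nudge (F). In her design, accuracy equals (H + 1 − F)/2. Clear selectivity makes retraining unnecessary, whereas H and F near one leave that control uninformative.

Pigs that nudge indiscriminately should learn to wait, using symbols at the screen's center. Errors should be impossible at first and permitted later, with food for both correct nudges and correct waits. Waiting starts at about one second and rises toward the full trial length whenever two successive blocks of 40 reach 80%. An eight-out-of-ten warm-up should precede each session, and test trials must still show H well above F.

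She should then test lone pigs both with and without food for waiting, balancing the order, because the fed version corresponds to sharing a penmate's rewards. Ideally she would repeat the other conditions too, before fitting a binomial mixed model with compatibility, condition and their interaction.

If lone pigs now show the effect, it requires no penmate, although earlier training or directional paddle movements might contribute. A single button would help examine the latter. If only working pairs show it, a matched nonsocial control must exclude the neighbor serving as a landmark. Should the control fail with no chance of retesting, co-representation remains undecided. The literature is sparse and inconsistent, so she needs to check all this in her pigs.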